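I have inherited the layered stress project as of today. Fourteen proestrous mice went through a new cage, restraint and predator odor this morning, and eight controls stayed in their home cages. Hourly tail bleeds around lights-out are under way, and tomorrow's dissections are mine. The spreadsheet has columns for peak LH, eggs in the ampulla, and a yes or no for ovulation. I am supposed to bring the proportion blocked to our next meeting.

I cannot fill in that last column from the other two. If a mouse ovulated early, her evening LH could be flat and her eggs already past the ampulla. I would enter a false no. The sheet needs a column for position, and I need time to search whole oviducts.

I will take both sides intact, with ovary and a uterine stub, 16 to 17 hours after the expected peak, checking that controls have cumulus masses in swollen ampullae. I can puncture swollen ampullae in buffered saline as usual. Any flat or empty one means needling open the full length, counting and locating eggs, and noting tears.

I will treat ampullary eggs as roughly on time and lower eggs as possibly early. Only two fully searched, empty tubes earn "none detected by collection," which still allows a delay.

Surges get their own score, against the proestrous morning mean plus three standard deviations, and I will present the two scores crossed in a table. Position is only indirect evidence, so if lower eggs turn up, I will request another cohort for earlier dissection.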